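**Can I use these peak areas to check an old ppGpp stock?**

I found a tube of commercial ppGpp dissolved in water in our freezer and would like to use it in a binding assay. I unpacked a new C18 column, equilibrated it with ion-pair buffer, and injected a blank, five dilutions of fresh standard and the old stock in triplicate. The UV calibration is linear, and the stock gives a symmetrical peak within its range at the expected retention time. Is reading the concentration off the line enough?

Yes, that is enough. Integrate the stock and standards with the same baseline settings, subtract the calibration intercept from the stock's mean area, divide by the slope and multiply by any dilution factor. Check that the three injections agree, and exclude any separate degradation peaks from the ppGpp area.

The time to distrust a ppGpp area on this kind of column is after it has handled a few dozen bacterial extracts. The peak can then separate into a spike and an overlapping flat component, probably because divalent metals have collected on the column. People doing that work need regular washes with 50 mM EDTA at pH 8.0, and may need anion exchange to see small amounts against the extract background.

Your column came out of its box nine injections ago and has seen only a blank and clean solutions. There has been no extract to leave deposits or raise the baseline, and ppGpp itself gives a symmetrical peak. Neither extra procedure is called for, so use the calculated concentration and set up your assay.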